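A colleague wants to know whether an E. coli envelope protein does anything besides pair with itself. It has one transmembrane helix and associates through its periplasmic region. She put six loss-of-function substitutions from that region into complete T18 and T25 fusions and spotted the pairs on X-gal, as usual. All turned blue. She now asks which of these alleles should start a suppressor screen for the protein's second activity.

Retest all six as anchorless periplasmic domains expressed in the cytoplasm before choosing any. Full-length fusions can stay blue despite weakened pairing, possibly because the membrane concentrates them or native partners bridge them, so her screen could simply rediscover self-association.

She should delete the tail and transmembrane helix, add no signal peptide, and tag the entire remaining region at its N-terminus, mutating both partners. Provided the wild-type domain signals strongly, alleles that still match it are her candidates. Any that fade while remaining abundant on an immunoblot probably pair poorly.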